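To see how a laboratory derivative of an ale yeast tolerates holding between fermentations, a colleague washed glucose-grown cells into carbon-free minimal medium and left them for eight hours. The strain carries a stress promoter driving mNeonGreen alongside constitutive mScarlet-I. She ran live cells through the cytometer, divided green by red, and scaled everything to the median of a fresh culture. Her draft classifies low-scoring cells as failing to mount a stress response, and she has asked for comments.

Taken at face value, this analysis could call cells unresponsive when they have made just as much reporter as their neighbors. Carbon removal can drive a subset of yeast to a low internal pH. There mNeonGreen loses most of its brightness while mScarlet-I keeps most of its own, although their commonly listed pKa values suggest otherwise. Scaling to fresh cells moves every score equally and corrects none of this. Poor regrowth would not confirm her interpretation either, since acidic cells also recover badly.

She should repeat the hold with the stress promoter driving the strain's only mScarlet-I, after verifying that it responds to a known stress. Each cell's score should be red fluorescence height divided by forward-scatter height, with clumps and budding cells excluded.

How much this ale strain acidifies is unknown. Identically held constitutive controls will show whether green splits regardless of promoter, and whether red follows scatter and normalizes to one peak. With pHluorin2 in the new red strain, she can then test whether acidic cells really express less.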